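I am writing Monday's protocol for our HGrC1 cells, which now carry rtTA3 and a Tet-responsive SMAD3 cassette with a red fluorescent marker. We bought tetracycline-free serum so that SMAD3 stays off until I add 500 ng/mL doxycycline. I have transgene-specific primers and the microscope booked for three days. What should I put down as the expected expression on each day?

Put down high expression on all three days, probably with little change. HGrC1 makes tTA from its Tet-Off immortalization system, and tTA activates your cassette without doxycycline. Your new serum keeps it fully active. Adding drug hands the promoter to rtTA3.

The size of any shift is uncertain, so image and collect RNA daily with and without drug. Examine starting fluorescence and reference-corrected transcript levels before calculating fold changes. If SMAD3 is already abundant and you need it off initially, change to a cumate switch or a tTA-free line.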